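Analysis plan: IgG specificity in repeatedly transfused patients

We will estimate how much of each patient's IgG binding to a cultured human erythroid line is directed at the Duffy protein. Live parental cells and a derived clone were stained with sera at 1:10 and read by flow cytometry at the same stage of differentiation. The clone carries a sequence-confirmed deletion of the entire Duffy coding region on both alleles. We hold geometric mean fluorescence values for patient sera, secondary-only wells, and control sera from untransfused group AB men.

The standard analysis assigns whatever binds the modified cells to other antigens, and it fails if those cells still display some of the target. This is a concern when expression has only been turned down. In malaria serology, for example, roughly half of the IgG binding to a var promoter knock-down appears to recognize leftover PfEMP1. A better baseline there is an SBP1 knockout, or a knock-down treated with 10 µg/mL trypsin, which cleaves most PfEMP1 while reportedly sparing RIFINs.

Our clone has lost both copies of the coding region and cannot make Duffy protein. There is no residual target to strip, and a protease could only lower the baseline by damaging other antigens. We will therefore use the untreated clone and the standard subtraction.

1. For each cell line, we will subtract the secondary-only value from every serum's geometric mean fluorescence.
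2. We will classify a patient as reactive if the parental signal exceeds the control-serum mean plus three standard deviations. Other patients will be counted but given no fraction, because a denominator near zero makes the ratio unstable.
3. We will subtract each line's own control-serum mean, calling the corrected parental signal P and the corrected deletion-clone signal D.
4. For each reactive patient, we will calculate the Duffy fraction as (P − D)/P and the other-antigen fraction as D/P.
5. We will report individual fractions alongside P, with the median and interquartile range across patients. Values outside zero to one will be retained and flagged for review.

The Duffy fraction will be interpreted as binding that depends on the protein's presence, since a deletion or a clonal difference might alter other surface molecules. The remainder will be reported as a single pool, without attribution to any particular blood group system.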